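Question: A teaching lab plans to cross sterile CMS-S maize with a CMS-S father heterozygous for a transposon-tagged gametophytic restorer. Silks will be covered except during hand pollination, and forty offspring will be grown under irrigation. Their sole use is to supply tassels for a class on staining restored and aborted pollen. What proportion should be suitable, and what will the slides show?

Model answer: Contamination by nonrestoring field pollen can be set aside because the silks are covered.

The prediction does involve a claim about every member of a selected group, and such claims fail when members can get in by different means. Here, new restorer mutations are selected through pollen alongside the father's allele. An occasional offspring may therefore lack the tagged insertion, and a gene hunt requiring it in every plant could reject the right gene.

That does harm only when the restorer's identity matters. This class needs just the pollen phenotype. A grain that achieves fertilisation carries some restorer, old or new, so the offspring is heterozygous for a restorer either way.

Essentially all forty should be suitable, each showing roughly half starch-filled grains and half collapsed ones. The lab should make the cross, collect tassels and stain as usual, with no genotyping or allelism tests.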